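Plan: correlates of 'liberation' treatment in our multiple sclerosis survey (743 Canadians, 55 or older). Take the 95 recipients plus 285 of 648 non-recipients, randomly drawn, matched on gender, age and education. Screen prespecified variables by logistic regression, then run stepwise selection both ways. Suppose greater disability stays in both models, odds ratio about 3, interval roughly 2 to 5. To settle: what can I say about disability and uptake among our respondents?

The step that could most obviously add something unintended is the control draw, since you discard 363 non-recipients. However, sampling randomly within matching groups doesn't favour any level of disability, and three controls per recipient retain most of the precision. An unlucky draw would have to create a threefold odds ratio, whereas redrawing would probably shift it by only roughly 10–20%. Matching does make the controls resemble recipients, so keep gender, age and education in the models or use conditional regression.

Stepwise selection can inflate estimates and narrow intervals, and agreement between directions isn't independent confirmation. Still, it is unlikely to manufacture an interval of 2 to 5 for a prespecified variable with 95 recipients.

The questionnaire presumably records disability after treatment, which limits causal interpretation but leaves the association intact.

You can say: "Among respondents aged 55 or older, greater disability was associated with about three times the odds of having received liberation treatment (interval roughly 2 to 5), accounting for gender, age, education and the other retained variables." Specify the disability contrast, keep the word "odds", and avoid claiming that disability prompted treatment or resulted from it. Report overall uptake from the full survey, 95 of 743, or 12.8%.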